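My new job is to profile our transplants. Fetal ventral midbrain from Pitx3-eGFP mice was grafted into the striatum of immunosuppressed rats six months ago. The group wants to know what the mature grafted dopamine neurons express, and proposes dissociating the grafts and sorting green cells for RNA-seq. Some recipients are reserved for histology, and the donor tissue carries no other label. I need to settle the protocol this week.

Green tells me that a cell expresses Pitx3, which is too broad for this question. In adult midbrain, that includes Dat-low neurons, only about half of them dopaminergic. Isolation can swell that group from roughly one labelled cell in ten to a majority. Poor survival of long-projecting neurons is the suspected reason. I don't know the skew in grafts, so I must measure it.

With no second reporter, expression has to supply my second criterion. I'll index-sort and sequence single cells, then sum counts per recipient from clusters expressing Th, Slc18a2 and Slc6a3 together. Dat-low clusters, including Th-positive ones, will be reported separately. I'll gate future sorts on brightness only if the index data justify it.

In sections spanning the reserved grafts, I'll score GFP, TH and Slc6a3. Each group's tissue fraction t and sorted fraction s give its relative recovery, [s/(1−s)]/[t/(1−t)]. Abundances and profile weights will come from the sections. If Dat-high neurons are badly depleted, I'll consider nuclei and repeat the comparison.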